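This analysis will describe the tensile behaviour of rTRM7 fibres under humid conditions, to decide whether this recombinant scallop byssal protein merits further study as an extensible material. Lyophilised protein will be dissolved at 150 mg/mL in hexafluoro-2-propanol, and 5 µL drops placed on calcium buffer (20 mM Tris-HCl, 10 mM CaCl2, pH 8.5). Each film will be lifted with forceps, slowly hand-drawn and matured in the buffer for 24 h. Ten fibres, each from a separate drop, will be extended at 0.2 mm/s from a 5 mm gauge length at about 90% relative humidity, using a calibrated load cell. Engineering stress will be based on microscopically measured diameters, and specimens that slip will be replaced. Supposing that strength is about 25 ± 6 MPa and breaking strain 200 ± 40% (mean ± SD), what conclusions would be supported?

Fibre tensile testing was developed for uniform, solid filaments and assumes a known cross-section and reproducible processing. A hand-drawn film meets these assumptions only approximately. Drawing speed could alter folding and alignment, trading extensibility for strength. However, ten separate drops already sample that handling variation, and the scatter is only 20 to 24%. Overturning the finding would require a severalfold fall in breaking strain, whereas a fibre two standard deviations below the mean still extends by 120%. Handling defines the material tested without making its extension an artefact.

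A collapsed film may also be flattened or contain voids, so a diameter could misstate its load-bearing area, plausibly by tens of percent. That would affect strength but leave strain unchanged. With slipping specimens replaced, residual grip movement is unlikely to explain much of a 10 mm extension.

The results would support describing these rTRM7 fibres as highly extensible and of modest nominal strength, reaching about three times their initial length and 25 MPa at 90% humidity and 4% strain per second. Further study is justified. The values apply to this preparation, and elastic recovery would need cyclic testing.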